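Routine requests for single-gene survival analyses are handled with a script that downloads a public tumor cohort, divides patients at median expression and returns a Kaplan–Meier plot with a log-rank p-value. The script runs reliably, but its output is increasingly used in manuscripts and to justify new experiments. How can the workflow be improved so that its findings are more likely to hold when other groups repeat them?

The biggest improvement is to replace the median split with a Cox model on continuous expression, then automatically test the result in an independent cohort. Splitting discards information, and a single unadjusted association may simply reflect stage, subtype or chance.

I would make these changes in order:

1. Standardize the inputs. Cache a versioned data release, keep one tumor sample per patient, and check whether expression is already logged. For TCGA, use the Clinical Data Resource endpoints recommended for each cancer.

2. Fix the question beforehand. Have requesters state the cancer, endpoint, primary expression source and expected direction. Log every run and apply FDR correction across related requests, since trying ten cohorts will often produce a chance hit.

3. Report effect sizes. Give the hazard ratio per standard deviation of log2(TPM + 1) with its 95% interval, both unadjusted and adjusted for age, stage and established subtype. Keep the Kaplan–Meier plot for illustration, with numbers at risk and no searching for the best cutoff.

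4. Flag weak data. Warn when the gene is barely expressed or there are fewer than about ten events per model parameter. Detecting a hazard ratio of 1.3 per standard deviation with 80% power takes roughly 115 events.

5. Check robustness. Examine proportional hazards with Schoenfeld residuals, use a spline to check linearity, and add tumor purity to see whether cell composition explains the signal. For genes around 1 TPM or less, pipelines can rank the same patients quite differently, so fit the same per-standard-deviation model to two quantifications in identical patients (for TCGA, GDC STAR and legacy RSEM, both on Xena). Report their correlation and both hazard ratios. If conclusions differ, keep the primary estimate and label it processing-sensitive.

6. Replicate with the model unchanged. Use METABRIC, CPTAC or a suitable GEO series, checking for overlapping patients and comparing effect sizes. If none exists, bootstrap to assess stability and label the finding exploratory.

7. Return a short report containing exclusions, event counts, versions, methods text and every cohort tested.

Before release, confirm that known prognostic genes behave as expected and that shuffled expression gives about 5% positives. Print "exploratory" or "independently replicated" on the plot itself, because figures get pasted into manuscripts without their caveats.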